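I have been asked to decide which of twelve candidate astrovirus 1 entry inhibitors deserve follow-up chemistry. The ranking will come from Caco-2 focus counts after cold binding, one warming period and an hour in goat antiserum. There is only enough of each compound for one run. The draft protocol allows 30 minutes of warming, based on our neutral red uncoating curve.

My ranking will be noise if the controls are nearly empty. Uptake precedes uncoating, yet half-escape from serum can take around two hours, against three quarters of an hour for genome release. A monoclonal may halve that wait, and other viruses can escape in minutes, so I need our own serum's curve. Before spending compound, I will sample vehicle wells from zero to four hours, confirm near-complete neutralization at zero, and divide counts by no-serum counts. I will screen where that fraction reaches 0.5, normalizing each compound to its own no-serum wells.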